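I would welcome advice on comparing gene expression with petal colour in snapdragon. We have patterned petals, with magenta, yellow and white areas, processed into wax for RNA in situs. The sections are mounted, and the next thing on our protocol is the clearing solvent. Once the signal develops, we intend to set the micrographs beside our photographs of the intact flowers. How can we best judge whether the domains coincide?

Your sections still have their wax on, which means they may still have their colours. Both magenta and yellow can come through fixation and embedding in snapdragon, then be lost from the solvent step onwards. Recording them now spares you from guessing where a shrunken slice lay on a curved flower.

Put the slides under brightfield today. With exposure and white balance locked, take an overview and boundary close-ups of each section, noting its position and orientation. Review the files before clearing, as there is no second chance.

After hybridization, return to those fields and register the pairs on veins and recognizable cells. Trace colour and signal separately, then count the epidermal cells between their edges across several flowers. Test the registration on spare landmarks, and call any smaller offset unresolved. Include a sense probe to expose leftover pigment, and remember that colour may linger after transcription stops.

Support for this retention is observational, so check that adjacent sections agree and that the colour sits where it does in fresh tissue. If it is blurred or gone, use landmarks in your flower photographs.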